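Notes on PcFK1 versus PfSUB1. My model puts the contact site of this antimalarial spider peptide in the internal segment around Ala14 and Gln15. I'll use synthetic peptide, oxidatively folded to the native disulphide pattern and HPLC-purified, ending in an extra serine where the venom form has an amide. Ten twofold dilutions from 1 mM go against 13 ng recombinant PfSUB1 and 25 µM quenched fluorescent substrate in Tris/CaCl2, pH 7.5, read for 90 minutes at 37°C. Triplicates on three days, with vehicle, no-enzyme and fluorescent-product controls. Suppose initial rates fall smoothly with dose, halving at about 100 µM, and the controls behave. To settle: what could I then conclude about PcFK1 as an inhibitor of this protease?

The obvious reading is that PcFK1 inhibits recombinant PfSUB1 weakly, with an IC50 of about 100 µM under these conditions. The controls would argue against a solvent effect or simple quenching of the fluorescent product.

Could the extra serine make this a property of my synthetic version alone? It adds one small residue and, with a free carboxyl end, one negative charge. To overturn the reading, that change would have to reorganise the fold or supply much of the binding. However, the peptide has the native disulphide pattern, which tightly constrains its core, and the proposed contact segment is internal, away from the altered end. A modest shift in potency is possible, but it is unlikely that a terminal serine would create the inhibition.

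The straightforward reading therefore holds. I could conclude that folded PcFK1 is a low-potency, dose-dependent inhibitor of PfSUB1 in vitro, reporting the exact sequence and an IC50 near 100 µM at 25 µM substrate, with the Ala14–Gln15 contact remaining a prediction of the model.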